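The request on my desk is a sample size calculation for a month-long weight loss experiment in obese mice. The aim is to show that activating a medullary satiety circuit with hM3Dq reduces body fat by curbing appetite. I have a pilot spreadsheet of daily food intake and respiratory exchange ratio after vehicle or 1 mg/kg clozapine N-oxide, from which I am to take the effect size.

That effect may be inflated. Such strong stimulation can make mice nearly torpid, so I could be counting metabolic shutdown as appetite control and ordering too few animals.

First I will request a dose series of vehicle, 0.03, 0.1, 0.3 and 1 mg/kg, with hourly energy expenditure and body temperatures before injection and after 2 and 24 hours. The bottom dose is only a lead from one circuit. Whichever dose is the lowest to curb eating without depressing either measure will supply my effect size, my variance and the long experiment's regimen.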